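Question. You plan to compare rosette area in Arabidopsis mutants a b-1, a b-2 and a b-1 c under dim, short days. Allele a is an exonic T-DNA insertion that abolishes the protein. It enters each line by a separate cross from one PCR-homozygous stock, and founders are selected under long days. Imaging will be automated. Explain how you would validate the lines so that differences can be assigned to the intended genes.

Model answer. Residual gene function is the usual concern with an insertion, but a makes no protein.

More important is that one supposedly constant component reaches the lines by three routes. If a source contains variants that the selection test cannot distinguish, each route may deliver a different one.

Here both doubles might receive a with an adjacent duplication, and the triple a without it. Should the duplication restrict growth in dim light, the doubles would seem too severe and c would appear to rescue them. Agreement between b-1 and b-2 would be no defence, since both lines would carry the same confounder.

A shared T-DNA can have different large-scale surroundings in related lines, probably because a homozygous stock can be structurally mixed. Neither insertion PCR nor long-day growth need reveal this, so each line must be examined directly. I would obtain long reads from all three in the generation to be imaged, assemble each locus separately, and plot depth over several hundred kilobases on each side. Relative to the genome median, 1.5 indicates a heterozygous duplication and 2 a homozygous one. Finally, I would rebuild the key double with an independent allele of A, which should reproduce the phenotype if the intended mutations cause it.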